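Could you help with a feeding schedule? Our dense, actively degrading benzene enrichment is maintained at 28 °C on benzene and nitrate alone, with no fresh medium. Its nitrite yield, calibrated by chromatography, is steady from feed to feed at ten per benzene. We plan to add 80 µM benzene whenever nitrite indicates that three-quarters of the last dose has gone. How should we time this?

Your trigger credits a shared product to a single process, and such triggers fire early if other processes contribute unnoticed. That happens after heavy dilution into fresh medium, where nitrite can climb with benzene untouched, probably because other community members eat the vitamins first.

It takes a supply of alternative food, though. You aren't replenishing any, and your conversion comes from this culture in its present, active state.

Go ahead with it. Three-quarters of a dose is 60 µM benzene, so feed when nitrite has risen by 0.6 mM. Thereafter, each 0.8 mM rise marks another full dose used and returns you to the same feeding point.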